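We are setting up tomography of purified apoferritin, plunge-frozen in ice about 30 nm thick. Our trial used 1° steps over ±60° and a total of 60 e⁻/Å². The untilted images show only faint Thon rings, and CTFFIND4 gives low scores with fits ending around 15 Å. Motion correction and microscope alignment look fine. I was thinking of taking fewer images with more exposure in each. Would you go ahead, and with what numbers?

Yes, give each image more dose. Extra exposure tends to disappoint on milled cellular lamellae already receiving about 1–9 e⁻/Å², where it lifts the score while the fit limit follows thickness, probably through the spread of defocus across the slab. Your ice is only 30 nm thick, so that spread is far too small to erase rings at 15 Å. With 121 images receiving about 0.5 e⁻/Å² each, ordinary shot noise is the natural suspect.

Switch to 3° steps over the same range. The image count is 120/3 + 1 = 41, and raising the total to about 120 e⁻/Å² gives just under 3 e⁻/Å² per image. Collect a few series in similar ice, holding defocus and pixel size constant.

Then look at the untilted power spectra and confirm that the model follows visible rings further out. Read the fitted resolution as well as the score, because the size of the gain has to be measured on your sample. If the fits extend and the series align well, use those settings for the remaining grids.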